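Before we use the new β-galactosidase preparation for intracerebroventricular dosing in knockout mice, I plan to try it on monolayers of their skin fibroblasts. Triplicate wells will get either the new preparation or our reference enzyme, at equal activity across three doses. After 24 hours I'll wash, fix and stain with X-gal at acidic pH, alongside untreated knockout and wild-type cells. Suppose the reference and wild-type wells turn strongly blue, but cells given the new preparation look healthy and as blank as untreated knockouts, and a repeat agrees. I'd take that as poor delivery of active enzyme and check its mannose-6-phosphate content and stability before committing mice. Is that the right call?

Strong staining in the reference wells shows that these knockout fibroblasts can take up enzyme and keep it active, and that the activity survives your fixation. The wild-type wells confirm that the stain detects lysosomal β-galactosidase, while the blank untreated knockouts exclude endogenous activity as the source of the colour. Healthy monolayers argue against toxicity or cell loss, and agreement across triplicates, three doses and a repeat makes a handling error unlikely.

Matching the preparations by activity also matters, because it means the new material was not simply inactive when measured. The difference must arise afterwards, most plausibly through inactivation in the medium, failure to enter the cells, or rapid loss once inside. All three amount to poor delivery of active enzyme. Fibroblast uptake depends largely on the mannose-6-phosphate receptor, and a poorly phosphorylated enzyme can perform normally in a tube while barely entering cells. Your two proposed measurements therefore address the leading explanations.

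X-gal is not very quantitative, so blank cells could still contain a little enzyme. That would matter if you were claiming zero uptake, but strong blue against blank at matched doses is enough to establish a substantial deficit, and a more sensitive lysate assay would not change the next step. Skin fibroblasts are also not brain cells, and some uptake by other routes could occur in vivo. Yet neurons use the same receptor, and the enzyme must remain active at body temperature in either setting, so that possibility is a weak reason to spend animals on this batch.

Your call is sound. Hold the mice and examine mannose-6-phosphate content and stability as planned. Low phosphorylation would send you back to production or purification, and loss of activity would point to formulation or handling. Dose the animals once you have a preparation that restores staining comparably to the reference.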